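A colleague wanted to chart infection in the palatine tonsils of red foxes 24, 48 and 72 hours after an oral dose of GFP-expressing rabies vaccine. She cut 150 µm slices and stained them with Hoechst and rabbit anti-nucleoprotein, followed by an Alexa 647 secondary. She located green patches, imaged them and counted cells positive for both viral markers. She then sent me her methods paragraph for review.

These images arise from two proteins that an infected cell makes but probably retains for different lengths of time. Nucleoprotein (N) collects in stable inclusions, whereas soluble GFP seems to be lost sooner. At 24 hours they mark the same cells. By 48 and 72 hours, a cell can be full of N with no detectable green.

Her double-positive rule looks strict, but it selectively discards later cells and could create an apparent decline. Rescoring her existing stacks will not fully repair this, because searching for green patches may have skipped entire foci.

I recommended that she retile the slices and locate foci by N. Every nucleated cell with cytoplasmic N above a threshold from unvaccinated tissue and secondary-only controls should count, with GFP recorded afterward. Density is then (double-positive + N-only cells) / surveyed volume, including tissue without foci. She should inspect N-only cells for inclusions and flag debris or purely phagosomal signal.

The size of the undercount is not established, so she should report the N-only fraction for each fox and sampling time.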